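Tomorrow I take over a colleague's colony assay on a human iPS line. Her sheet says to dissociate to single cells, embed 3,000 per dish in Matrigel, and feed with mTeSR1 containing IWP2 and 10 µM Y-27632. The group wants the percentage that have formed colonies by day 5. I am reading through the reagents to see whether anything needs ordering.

Sparse embedded cells can die despite Y-27632 when the medium lacks albumin, as Essential 8 does. There I would add 1% serum albumin at seeding and check it against inhibitor alone, since the benefit varies between laboratories. This assay uses mTeSR1, however, which already contains albumin, so that gap is absent and I have nothing extra to order. I will follow her sheet as written, seed three dishes, and report 100 × colonies / 3,000 on day 5, along with the spread between dishes.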